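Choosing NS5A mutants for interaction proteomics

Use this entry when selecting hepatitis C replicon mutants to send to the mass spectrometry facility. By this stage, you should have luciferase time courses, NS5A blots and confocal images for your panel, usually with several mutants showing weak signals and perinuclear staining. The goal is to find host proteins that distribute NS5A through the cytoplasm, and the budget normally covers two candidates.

1. Give each candidate two equally impaired controls from a functionally separate region. Otherwise, you may spend the budget studying a general consequence of low replication. Neighboring mutations are weaker controls because they may share a mechanism.

2. Verify the pairing on imaging day, at 72 to 96 hours. Normalize luciferase to its four-hour reading to correct for delivery, then to wild type's ratio. Require similarly reduced NS5A levels.

3. Image all these replicons together, adding wild type for reference and a polymerase-dead construct for background.

4. Score random positive cells in independent experiments. Summarize shortest punctum-to-nuclear-outline distances per cell, and keep counts separate because abundance can drop without redistribution.

5. Submit candidates that redistribute while their controls look normal. This still does not prove that redistribution impairs replication.

6. Never accept or reject a candidate on plasmid images alone. Clustering there can vanish in replicons, and a normal pattern does not exclude a defect during replication.

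7. Recheck your choices with fresh RNA before booking, since other labs' experience is mixed.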